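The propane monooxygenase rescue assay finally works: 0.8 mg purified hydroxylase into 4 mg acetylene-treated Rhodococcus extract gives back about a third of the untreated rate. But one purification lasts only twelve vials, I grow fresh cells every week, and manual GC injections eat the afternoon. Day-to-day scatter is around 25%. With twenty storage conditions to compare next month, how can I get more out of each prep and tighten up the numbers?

I'd titrate the hydroxylase down first, because less may give you as much activity or more. You're adding 0.2 mg per mg of extract protein, where surplus hydroxylase may already lower the rate, probably by tying up scarce partners such as the coupling protein. That could hide storage losses or even make a poor condition look better.

Shrink the assay to one fifth scale, with 0.8 mg extract at the same concentration in 2 mL crimp vials. About 0.1 mg hydroxylase per mg is only a starting guess for your enzyme, so compare 0.02, 0.04, 0.08 and 0.16 mg per vial. Pick a dose where the rate still rises proportionally. At 0.08 mg, twelve assays become 120, and even your present ratio gives sixty.

Run everything, including the titration, against one batch of extract. Grow one large batch of cells, treat with acetylene, remove the residual gas, and freeze the pooled extract in single-use aliquots at -80 °C. Keep some untreated extract too. Weekly cultures are probably your largest source of scatter. Check that a thawed aliquot still supports rescue, and if it doesn't, freeze cell pellets and lyse them identically each time.

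For the GC, stop reactions at one time within the linear range, using heat or acid, and add an internal standard such as 1-butanol to correct for injection error. Sealed, chilled samples can then be queued on any autosampler you can borrow. If you must inject manually, use a short isothermal method that resolves the propanols from the standard. Spike some propanol into extract first to check that it isn't consumed. If it is, shorten the incubation or try propylene and measure its epoxide.

Use one pooled hydroxylase prep for all twenty conditions, storing small aliquots in identical low-binding tubes. At 0.08 mg per vial, duplicates at one time point need 3.2 mg, leaving about 6 mg from a typical prep for the titration, controls and handling losses. Each day, include an extract-only blank and reference hydroxylase snap-frozen on day zero, randomise the order, and report activity relative to that reference. Then use a second prep to retest the best four or five with more replicates and time points.

Before committing, run the reference in triplicate on three days. Scatter of 10 to 15% is good enough to pick out large differences.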